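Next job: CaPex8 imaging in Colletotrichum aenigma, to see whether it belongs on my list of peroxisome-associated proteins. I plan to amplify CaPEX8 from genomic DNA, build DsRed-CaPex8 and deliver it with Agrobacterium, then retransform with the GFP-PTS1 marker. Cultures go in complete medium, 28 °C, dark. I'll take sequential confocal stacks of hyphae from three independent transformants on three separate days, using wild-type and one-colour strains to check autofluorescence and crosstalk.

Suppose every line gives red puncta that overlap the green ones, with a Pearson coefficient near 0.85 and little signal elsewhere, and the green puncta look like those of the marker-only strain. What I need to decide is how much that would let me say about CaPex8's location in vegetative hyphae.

Let's start with what the two colours tell us. GFP-PTS1 marks import-competent peroxisomes, and red marks wherever the fusion accumulates. Sequential acquisition and the wild-type and one-colour controls deal with crosstalk and autofluorescence, so we can treat the overlap as real.

Could the tag be making the pattern? DsRed can oligomerise and aggregate, so red puncta alone would be weak evidence. But to explain this result, aggregates would have to coincide with peroxisomes throughout all three lines, or pull the green marker into clumps. DsRed has no peroxisomal targeting signal of its own, and clumping of the marker or organelles should change the green pattern, which looks like that of the marker-only strain. We would also expect free aggregates to give red-only spots. The N-terminal tag leaves the C-terminus free, where fungal Pex8 proteins commonly carry a PTS1, and a peroxisomal location fits their known role in matrix protein import. A tag artefact large enough to change the assignment is therefore unlikely.

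Then we should ask how finely we can place the protein. Peroxisomes are close to the confocal resolution limit, so protein in the matrix and protein on either face of the membrane can all give a Pearson coefficient near 0.85. That limits claims about position within the organelle, but your list only needs the organelle itself. Likewise, little signal elsewhere supports a predominant location without excluding a small, diffuse pool.

So, with that result, we can put CaPex8 on the peroxisome-associated list. We can say that DsRed-CaPex8 localises predominantly to peroxisomes in vegetative hyphae grown in complete medium at 28 °C, which is good evidence for the native protein's location under those conditions. Membrane topology, function and location in conidia or appressoria remain separate questions, and none needs answering before you list it.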